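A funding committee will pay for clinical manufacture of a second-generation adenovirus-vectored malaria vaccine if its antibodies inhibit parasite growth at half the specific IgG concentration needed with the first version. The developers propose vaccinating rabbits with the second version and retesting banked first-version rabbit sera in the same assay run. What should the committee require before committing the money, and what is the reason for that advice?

**1. What should the committee require?**
Rabbits from one batch should be randomized to both versions and negative controls, then immunized and assayed together. Banked sera serve to check the assay.

**2. Why, and how well is that understood?**
Identically vaccinated cohorts can differ two- to threefold in potency per microgram, despite retesting, which could mimic or mask the required gain. Evidence is sparse and the cause unknown. Colony, vaccine lot, assay runs and chance are only possibilities.

**3. What should decide the funding?**
Use the concurrent groups' potency ratio, its confidence interval and their specific IgG levels.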